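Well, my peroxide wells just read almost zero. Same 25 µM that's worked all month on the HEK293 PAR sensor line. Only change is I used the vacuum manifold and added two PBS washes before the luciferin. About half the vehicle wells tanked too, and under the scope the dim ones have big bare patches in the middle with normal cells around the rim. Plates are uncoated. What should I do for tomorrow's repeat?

You most likely washed the cells off. HEK293 cells grip uncoated plastic weakly, and bare centres in vehicle wells point to the manifold and extra washes. Peroxide loosens cells further, which would explain why those wells fared worst.

For tomorrow, keep the peroxide at 25 µM, freshly diluted, and return to your old handling:

- Skip the manifold and both washes. Luciferin enters cells in medium, so you can simply add it from a 10x stock to your usual final concentration.
- If you must change the medium, tilt the plate and pipette slowly from the edge, leaving 20 to 30 µL behind in a 96-well plate. Add warm liquid down the wall.
- If a wash is essential, do just one with warm medium or HBSS containing calcium and magnesium, since PBS without them weakens attachment.

To confirm the cause, give a few spare vehicle and peroxide wells today's manifold routine, and look at them before and after washing. If only those develop holes and lose signal, you have your answer. Check the peroxide wells before touching them too, because rounding at that stage would suggest a dilution error or unhealthy cells. If the monolayers stay intact but read low, try a fresh luciferin aliquot and check the reader settings.

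If you need washes long term, or cells still lift, use poly-D-lysine plates. You can coat your own before seeding today with 50 to 100 µg/mL for an hour at room temperature, then rinse three times with sterile water and let them dry. Aim for 70 to 80% confluence at the read, as overgrown HEK293 cells peel off in sheets. If tomorrow's plate is already seeded, use it as it is, since uncoated plates have worked all month.

I'd exclude all of today's plate, because even the brighter wells may have lost cells.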